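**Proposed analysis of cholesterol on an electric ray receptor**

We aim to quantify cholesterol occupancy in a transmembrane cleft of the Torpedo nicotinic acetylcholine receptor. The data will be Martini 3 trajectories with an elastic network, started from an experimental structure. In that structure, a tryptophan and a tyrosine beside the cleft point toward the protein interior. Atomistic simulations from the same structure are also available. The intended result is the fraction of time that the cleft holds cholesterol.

The two inward-pointing aromatics need checking first. In Martini 2.2 monoamine transporters with the ElNeDyn network, a tyrosine swings outward and considerably changes cholesterol binding. That need not carry over here, but a similar flip could distort our count. We will track each bulky cleft residue's tip-to-core distance against the structure mapped to beads. If orientations hold, or well-sampled inward and flipped frames give matching occupancies, we will keep the runs. Otherwise, we will leave free any residue that also turns atomistically, restrain flipped residues that stay inward atomistically, and report occupancy both ways.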